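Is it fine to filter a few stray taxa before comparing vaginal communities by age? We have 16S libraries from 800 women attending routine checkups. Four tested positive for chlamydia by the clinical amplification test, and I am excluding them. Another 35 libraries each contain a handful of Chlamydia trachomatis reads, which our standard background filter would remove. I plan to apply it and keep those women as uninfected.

Yes, go ahead. Such reads can mostly be missed infections when chlamydia is common in a cohort, because even a good test then leaves an appreciable share of infected women among the negatives. But only four of your 800 tested positive. At that prevalence, even 90% clinical sensitivity predicts less than one missed infection in the entire study, which cannot account for 35 libraries. Background contamination or cross-talk is the sensible reading. Apply your filter, review the blanks as you normally would, and keep the diagnostic labels.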